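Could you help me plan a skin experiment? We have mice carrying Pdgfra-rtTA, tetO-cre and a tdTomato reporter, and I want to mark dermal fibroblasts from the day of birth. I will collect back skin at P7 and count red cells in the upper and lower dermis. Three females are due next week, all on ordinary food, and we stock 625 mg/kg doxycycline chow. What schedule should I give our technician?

Inject each pup intraperitoneally with doxycycline at 100 mg/kg on the day of birth, then keep the dam on your doxycycline chow from that day until P7. At 10 mg/mL in sterile saline, a 1.4 g pup needs 14 µL. Newborns do not eat pellets, and milk probably carries too little drug, so chow alone risks leaving many fibroblasts unmarked. The evidence for this is thin and comes from lung. In your first litter, therefore, compare injected pups with uninjected littermates, scoring the fraction of PDGFRα-positive dermal cells that are red.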